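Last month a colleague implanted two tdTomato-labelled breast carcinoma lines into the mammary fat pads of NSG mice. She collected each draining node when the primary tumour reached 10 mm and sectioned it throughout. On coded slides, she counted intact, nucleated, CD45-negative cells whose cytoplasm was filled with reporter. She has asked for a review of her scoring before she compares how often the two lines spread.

Her scoring is sound. In immunocompetent mice, tumour-derived tdTomato collects on follicular dendritic cells, apparently as immune complexes, even without metastasis. Those cells are CD45-negative, so they must be identified with CD21/35 and IgD staining and excluded. Her hosts, however, are NSG mice, which lack B cells, antibodies and mature follicular dendritic cell networks, so the extra stains would add nothing. Her criteria already reject macrophages that have eaten tumour material, and her primary tumours are matched for size. She can compare the lines as planned.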